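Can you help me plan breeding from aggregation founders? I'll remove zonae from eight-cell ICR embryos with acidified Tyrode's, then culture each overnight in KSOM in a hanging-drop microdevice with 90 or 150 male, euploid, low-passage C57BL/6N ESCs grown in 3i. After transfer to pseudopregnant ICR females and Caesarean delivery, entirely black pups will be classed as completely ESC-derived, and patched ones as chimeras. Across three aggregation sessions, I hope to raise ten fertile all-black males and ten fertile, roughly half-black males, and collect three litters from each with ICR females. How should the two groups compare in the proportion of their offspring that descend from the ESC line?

Your ESCs must attach to the embryo, enter the epiblast, become germ cells and finally make sperm. Some will be left in the drop, while the host supplies most of the trophectoderm and primitive endoderm. An entirely black coat indicates that ESCs took over nearly all the epiblast, which also supplies the germline.

Coat colour could miss host germ cells. To erase the group difference, though, they would have to make a large share of the sperm in many males while leaving no white fur. An occasional host-derived pup is plausible, but that much hidden contribution is unlikely.

Host sex matters at spermatogenesis. About half your embryos will be XX, and their germ cells cannot make sperm, so a fertile patched male from an XX host should transmit only the ESC genome. With an XY host, both lineages compete, and transmission can range from zero to high. Some XX-host chimeras will be female or infertile, so XY hosts will probably predominate among your fertile half-black males. This narrows the gap without closing it.

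At scoring, ESC-derived sperm give pigmented pups with albino ICR females, and host sperm give albinos. Count agouti as well as black, since ICR can carry a masked agouti allele.

Expect the all-black males to give at or near 100% ESC-derived offspring. The half-black males should average lower and vary widely, with a few at 100% and others giving mixed or wholly albino litters. Record transmission by sire, and favour all-black males for establishing the line.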